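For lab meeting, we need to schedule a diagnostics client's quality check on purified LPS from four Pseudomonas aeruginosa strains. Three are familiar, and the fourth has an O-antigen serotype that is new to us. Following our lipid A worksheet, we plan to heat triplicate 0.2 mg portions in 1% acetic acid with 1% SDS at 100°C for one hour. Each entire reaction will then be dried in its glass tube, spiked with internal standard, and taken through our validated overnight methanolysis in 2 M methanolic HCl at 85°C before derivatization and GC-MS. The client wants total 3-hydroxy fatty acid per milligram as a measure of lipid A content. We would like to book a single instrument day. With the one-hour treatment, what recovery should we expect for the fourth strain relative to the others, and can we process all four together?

The natural worry is that an unfamiliar LPS might release its lipid A more slowly, leaving the one-hour hydrolysis incomplete. The bond being cleaved, however, joins the inner-core Kdo to lipid A, far from the O-antigen. More decisively, incomplete cleavage would cost you material only if you then isolated the lipid A and discarded the rest. You dry the entire reaction in its tube, so cleaved and uncleaved material both enter methanolysis, which releases ester- and amide-linked fatty acids from either.

Could the new polysaccharide interfere in another way? It might change solubility or aggregation, but nothing is transferred, and anything on the glass remains available to the hot methanolic HCl. The sugars in 0.2 mg of LPS are also far too little to exhaust 2 M acid at ordinary reaction volumes.

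Because the internal standard goes in after drying, it cannot correct for earlier losses. At that stage, though, the 3-hydroxy fatty acids are either still bound or present as free acids of low volatility, so there is little opportunity for loss, let alone loss specific to one strain. SDS carries through and can yield dodecanol, but every tube receives the same amount, and the serotype gives no reason for it to affect the fourth strain differently.

The fourth strain could still give a different result per milligram. Longer O-antigen chains, or a larger proportion of molecules carrying them, add mass without adding lipid A. P. aeruginosa also varies in acylation, including how much 3-hydroxydecanoate it retains. Those would be real differences in the quantity your client requested, so a lower value would not in itself indicate poor recovery.

Expect essentially the same recovery from the fourth strain as from the other three, although its measured content may differ. I am highly confident of this because your measurement does not depend on the mild hydrolysis reaching completion. Process all four together in triplicate with the one-hour treatment as written, and book the single instrument day.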